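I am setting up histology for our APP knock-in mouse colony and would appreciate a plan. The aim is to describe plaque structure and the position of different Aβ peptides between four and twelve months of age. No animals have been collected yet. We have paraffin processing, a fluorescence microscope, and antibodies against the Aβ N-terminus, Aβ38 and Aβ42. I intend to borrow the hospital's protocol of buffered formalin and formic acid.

Your most important decision is the fixative, and I would choose Bouin's. Human plaques tolerate the hospital's treatment, but in these mice paraformaldehyde plus formic acid can blur plaques and smear or hide Aβ38. Buffered formalin probably does likewise.

1. Mix saturated aqueous picric acid, 37% formaldehyde and glacial acetic acid at 15:5:1. Keep picric acid wet, because it is explosive when dry.
2. Perfuse with PBS and immediately immerse the brain in twenty volumes for one day at room temperature. Reserve any tissue for nucleic acids beforehand.
3. In a few mice, fix one hemisphere in 4% paraformaldehyde. The supporting evidence is only qualitative, so this comparison matters.
4. Process through 70%, 80% and 90% ethanol, three absolute ethanols and three xylenes, for an hour each. Embed and cut at 6 µm.
5. Dewax, give four minutes in 98% formic acid, and use all three antibodies. Citrate retrieval is a poor substitute.

Compare paired hemispheres at identical exposures, and check cores with thioflavin S on adjacent sections without acid. Do not credit genotype with anything that changes with fixative.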